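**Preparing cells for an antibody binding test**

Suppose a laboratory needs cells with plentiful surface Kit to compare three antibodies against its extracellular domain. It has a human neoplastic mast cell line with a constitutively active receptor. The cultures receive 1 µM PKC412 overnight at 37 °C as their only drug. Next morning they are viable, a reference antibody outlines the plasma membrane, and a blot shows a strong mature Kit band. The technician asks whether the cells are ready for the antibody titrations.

Whether such a preparation needs further treatment depends on how the receptor was retained. Difficulty arises when clathrin-mediated uptake is blocked while mutant Kit remains active. The receptor then appears to take a raft-dependent route and is degraded over roughly three hours. The proposed remedy is 50 µM Pitstop 2 combined with 1 µg/mL filipin. Reports are not consistent across laboratories, and users should confirm both surface staining and a preserved mature band for themselves.

In this example, no clathrin inhibitor was applied. PKC412 inhibits the kinase activity that drives internalisation, so Kit accumulates at the surface over 4–24 hours, depending on the line. The price is the loss of Kit signalling, which an antibody binding test does not require. The reference stain and blot already show that the receptor is present and accessible.

The technician should therefore proceed normally. Equal numbers of cells are chilled, incubated with serial dilutions of each antibody, washed and measured against suitable negative controls. Background-corrected signal is then plotted against concentration. No filipin is needed.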